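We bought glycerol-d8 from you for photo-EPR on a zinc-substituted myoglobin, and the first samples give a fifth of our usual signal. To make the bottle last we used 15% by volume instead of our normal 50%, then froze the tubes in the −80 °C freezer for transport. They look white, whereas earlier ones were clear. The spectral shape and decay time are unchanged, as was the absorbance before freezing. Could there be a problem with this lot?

The lot is very unlikely to be the problem. The white appearance points to ice crystals, because 15% glycerol is too little to form a glass, especially with slow cooling in a −80 °C freezer. Ice scatters the excitation light, so less of the sample is excited. Your unchanged absorbance, spectrum and decay time all fit healthy protein receiving less light.

For the next batch, we suggest the following:

1. Return to 50% glycerol-d8 by volume, or 60% if any cloudiness remains. Mix thoroughly, and keep the final protein concentration the same. Weighing the glycerol is more accurate than pipetting it and wastes less.
2. Freeze the tubes in liquid nitrogen, lowering them in gradually so they freeze from the bottom and don't crack. They should look clear, although a few fractures in the glass are normal.
3. Store them in liquid nitrogen and transport them in a dry shipper. Even a 50% mixture is above its glass transition at −80 °C or on dry ice and can crystallise. If you have no dry shipper, send the samples chilled and dark, then freeze them on arrival.

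To check the lot without using protein, freeze a small amount of 50% glycerol-d8 in your buffer this way. If it is clear, follow it with one protein sample, which should give your usual signal.

You can probably rescue the white samples too. Thaw them on ice, add 0.7 volumes of glycerol-d8 to reach 50%, spin out any precipitate, and check the Soret band before degassing as usual and refreezing. This dilutes the protein to about 60%, so concentrate it first if you need the full signal.

To stretch the bottle, fill the tubes only to the height the resonator and light actually use, and use ordinary glycerol wherever you don't need the longer phase memory time. If a clear 50% sample still gives a weak signal, please send us the lot number and a comparison with ordinary glycerol so we can investigate.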